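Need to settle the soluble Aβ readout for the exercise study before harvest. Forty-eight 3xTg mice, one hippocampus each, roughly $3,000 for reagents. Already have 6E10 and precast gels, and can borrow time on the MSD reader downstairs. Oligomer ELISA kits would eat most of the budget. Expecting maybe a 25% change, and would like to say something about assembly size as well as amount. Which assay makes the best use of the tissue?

Use the MSD for Aβ40 and Aβ42. It needs little tissue and can resolve a 25% change, which a Western would struggle to do. I'd skip the oligomer kits, since they don't report size.

1. Homogenize each hippocampus in 5 to 10 volumes of cold TBS with protease inhibitors and spin at 100,000 × g for an hour. Freeze single-use aliquots in low-bind tubes, keeping the pellets for guanidine extraction.
2. Pilot dilutions and spike recovery on spare, age-matched tissue, because soluble Aβ can be scarce in young 3xTg mice. If it's too low, extract in 0.2% diethylamine, sacrificing native size information.
3. Run duplicates across two plates, balancing treatment and sex, with a shared pool on both. Get a quote first, as these will take much of your budget.
4. For size, borrow a Superdex 75 column, fractionate a few TBS pools per group, and assay the fractions on a third plate if affordable. Denature and dilute them first, since assembly hides epitopes. Treat the result as exploratory.

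Your 6E10 gels are useful for checking APP and C99, but can't size native assemblies, because SDS alters them and APP fragments mimic oligomers. 6E10 may also cross-react with the human tau in these mice, so run lysate from a tau-only transgenic before calling a band near 55 kDa Aβ.

With 24 mice per group, you have about 80% power if between-animal variation is 30%, so analyze with sex as a factor.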